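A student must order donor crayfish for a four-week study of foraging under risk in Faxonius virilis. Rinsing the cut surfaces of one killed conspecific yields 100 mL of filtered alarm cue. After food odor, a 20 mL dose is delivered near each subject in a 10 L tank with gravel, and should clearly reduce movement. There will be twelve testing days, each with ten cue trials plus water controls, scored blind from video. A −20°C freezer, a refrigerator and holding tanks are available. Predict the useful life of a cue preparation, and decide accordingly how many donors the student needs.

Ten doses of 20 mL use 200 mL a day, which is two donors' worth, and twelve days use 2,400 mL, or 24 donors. Before killing that many, I should ask whether the cue is needed at full strength and whether it keeps. Dilution would supply the volume from fewer animals, provided the stock lasted four weeks. A tissue rinse may well spoil when warm, but no calculation will give its potency or its survival in a freezer.

The available answers come from a small amount of experimental work. Northern crayfish rinse can reduce movement clearly at a tenth of its original strength, and can retain activity for roughly a month if frozen at once. Not every laboratory finds frozen cue effective, so the student must check this batch.

I would order three donors of mixed sex, pool their rinse and freeze fifteen 20 mL aliquots at −20°C. Each makes 200 mL after thawing and dilution, giving 150 doses against the 120 required. As a rule of thumb, a thawed aliquot should be used within about three hours. A few trials against water should confirm activity at the outset, and the daily controls should be used to watch for a shrinking effect. Only if either check fails would I obtain more donors for fresh cue.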